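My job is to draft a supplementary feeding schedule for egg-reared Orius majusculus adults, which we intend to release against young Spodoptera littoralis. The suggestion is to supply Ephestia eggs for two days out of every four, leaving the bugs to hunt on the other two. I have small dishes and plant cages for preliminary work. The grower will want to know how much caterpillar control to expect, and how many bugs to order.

I can't assume full appetite on hunting days. In dishes, alternating with eggs cuts removal per prey period to about a third, and offering both together cuts it to about a tenth. Those figures may not hold on a crop.

I'll cage equal caterpillar surpluses with supplemented bugs, unsupplemented bugs and no bugs for three cycles. After subtracting background losses, I'll compare removal per living bug, keeping egg days and hunting days separate. Eggs alternating with nothing will show whether the supplement alone sustains them. I'll size the trial release from those counts, and reduce feeding if it suppresses hunting.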